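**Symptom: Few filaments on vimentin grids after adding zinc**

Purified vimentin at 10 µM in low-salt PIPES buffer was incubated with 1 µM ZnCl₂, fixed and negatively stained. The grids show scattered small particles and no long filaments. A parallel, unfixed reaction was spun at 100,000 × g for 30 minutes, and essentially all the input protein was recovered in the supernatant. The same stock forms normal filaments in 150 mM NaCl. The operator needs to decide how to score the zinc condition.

**Diagnosis:** A grid without filaments is normally scored as little or no assembly, although that reading fails if the product never stays on the grid. This is a real risk with vimentin at high zinc concentrations, around 500 µM to 2.5 mM, where large bundles can form yet leave grids nearly bare. The warning sign is protein that pellets even though the grids look empty.

Here the protein remained in the supernatant. Large bundles would have sedimented, so the spin and the micrographs agree, and the normal reading holds. The NaCl control also shows that the stock is able to assemble.

**Action:**

1. Score the condition as showing no detectable filaments or sedimentable assemblies.
2. Record the zinc concentration, protein concentration, buffer and incubation time, since the result applies only to those conditions.
3. Keep the gel of input, pellet and supernatant with the micrographs as supporting evidence.
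4. Avoid claiming that zinc does not bind, because neither assay excludes binding or small soluble oligomers.

The grid preparation needs no change for this sample.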